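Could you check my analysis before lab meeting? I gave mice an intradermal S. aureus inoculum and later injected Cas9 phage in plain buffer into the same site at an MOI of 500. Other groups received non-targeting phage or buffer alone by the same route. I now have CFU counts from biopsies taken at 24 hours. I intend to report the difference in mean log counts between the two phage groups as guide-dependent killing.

Counts like these fall when bacteria receive phage DNA and then make Cas9 and its guide, with killing unfolding over hours. On exposed, intact skin, buffer can dry within minutes and probably stall that process, which calls for a hydrogel. Your dose went into the dermis, where tissue stays moist, so buffer is suitable and your analysis stands. Take log₁₀ of each mouse's count, subtract the targeting mean from the non-targeting mean, and give a confidence interval. Show the buffer-only group alongside to reveal any effect of the phage itself.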